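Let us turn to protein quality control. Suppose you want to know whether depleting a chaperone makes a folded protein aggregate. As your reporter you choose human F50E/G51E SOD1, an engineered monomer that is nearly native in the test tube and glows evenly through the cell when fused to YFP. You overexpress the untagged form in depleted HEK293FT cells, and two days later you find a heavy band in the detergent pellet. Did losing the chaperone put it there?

A pellet collects whatever the detergent leaves insoluble, whatever the cause. Overexpressed for two days in ordinary HEK293FT cells, this untagged monomer already pellets about as heavily as the ALS mutant A4V. That even glow misled you, since insolubility requires no visible inclusions. So first express your exact reporter in undepleted cells, keeping dose, timing and detergent the same. Divide pellet by supernatant, and compare with wild type and A4V. Unless that baseline sits near wild type, a band alone implicates neither a missing chaperone nor a recruiting partner. You must compare ratios with and without depletion.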